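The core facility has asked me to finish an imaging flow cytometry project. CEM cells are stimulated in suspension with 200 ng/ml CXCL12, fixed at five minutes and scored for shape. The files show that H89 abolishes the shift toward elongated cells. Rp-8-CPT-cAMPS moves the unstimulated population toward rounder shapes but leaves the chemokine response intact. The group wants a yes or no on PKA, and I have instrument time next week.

I should rerun the assay with three- to fourfold less CXCL12 and the same amount of antagonist before attributing anything to H89's other targets. The Rp compound has to compete with cAMP, and roughly IC50 = Ki × (1 + [cAMP]/Ka), where Ki is its inhibition constant and Ka is the cAMP level that half-activates PKA. A concentration that suffices in a resting tube may fall short in a stimulated one. Collecting more events would only measure that failure more precisely.

1. I will prepare tubes with 0, 25, 50, 65 and 200 ng/ml CXCL12, pretreating the cells for 30 minutes with vehicle or 200 µM antagonist. This series matters most. The useful dose is a reduced one at which the vehicle population still shifts clearly.

2. I will export area and major axis and calculate roundness as 4 × area/(π × major axis²). Each treatment gets its own zero-chemokine reference, because rounding at rest could otherwise pass for inhibition of the response.

3. I will book a microscope to follow cAMP and PKA biosensors at ten-second intervals, since my fixed samples would miss a brief signal. Gi coupling does not tell me which way cAMP moves, and in CEM cells CXCL12 drives it up rapidly, partly by way of calcium. BAPTA-AM at 20 µM for 30 minutes will test that dependence. Forskolin is no substitute, because its large, lasting cAMP signal rounds T cells.

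4. I will add full-dose tubes pretreated for one hour with 20 µM cell-permeant Ht31 or its inactive control. This tests type II PKA anchoring without any contest with cAMP.

5. I will answer yes if PKA activates before elongation, the antagonist works at reduced stimulation, and Ht31 agrees. Both doses will go in the report.

The competition account is an inference, mostly from pharmacology in one line, so I will check whether the PKA sensor escapes inhibition at 200 ng/ml. If it stays suppressed and cells elongate anyway, other kinases become my next job.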